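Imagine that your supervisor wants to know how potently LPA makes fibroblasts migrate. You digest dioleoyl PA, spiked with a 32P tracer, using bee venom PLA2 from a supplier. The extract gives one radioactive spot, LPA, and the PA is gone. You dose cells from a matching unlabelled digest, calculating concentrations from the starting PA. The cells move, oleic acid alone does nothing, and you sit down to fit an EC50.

Before you fit anything, ask what a lipid would look like on that film if it lost its phosphate. You wouldn't see it at all. These enzyme preparations can strip phosphate from LPA, probably through a phosphatase contaminant. The label goes down the aqueous route, and monoolein goes onto your cells. So your doses may be overstated, and your oleic acid control leaves a third lipid untested.

We have only qualitative evidence here, so I can't give you a percentage to subtract. You find your own. Take the aqueous phase of the tracer digest, pull out leftover LPA with butanol and count the phosphate. Subtract the no-enzyme value and divide by the input counts. That is the fraction dephosphorylated.

Next, take the material you actually gave the cells. Run it beside monoolein in hexane, diethyl ether and acetic acid, sixty to forty to one, and stain with primuline. If monoolein appears, purify the LPA on a preparative plate, confirm it by staining and measure it by phosphate assay. Repeat the migration series with that stock, and then fit your EC50.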